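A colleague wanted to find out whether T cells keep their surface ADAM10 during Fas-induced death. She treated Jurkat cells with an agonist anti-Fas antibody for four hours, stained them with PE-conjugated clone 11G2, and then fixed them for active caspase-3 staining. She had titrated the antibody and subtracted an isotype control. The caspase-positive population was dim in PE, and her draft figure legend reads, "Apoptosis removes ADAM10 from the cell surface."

The legend claims more than this stain can show. Clone 11G2 can nearly stop binding apoptotic T cells while ADAM10-dependent shedding rises. Exposed phosphatidylserine probably draws the disintegrin domain, which carries the epitope, too close to the membrane. Neither titration nor isotype subtraction corrects for that. The explanation rests on inhibitor work and simplified simulations, so she should not assume that abundance is unchanged either.

What she needs most is a measurement that does not depend on that epitope.

1. She should sort intact annexin V-positive and annexin V-negative cells and confirm caspase status in aliquots. She should then label equal numbers with membrane-impermeant biotin on ice, quench, lyse, capture on streptavidin and run a denaturing immunoblot for mature ADAM10, with no-biotin and cytosolic-protein controls.
2. For cytometry, she needs an extracellular tag or an antibody to another extracellular site. Either might also be hidden, so it must be validated against biotinylation and knockout cells.
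3. She should stain cold, unfixed cells with this reagent, fixable viability dye and annexin V in calcium-containing buffer, running 11G2 in parallel. One tube without annexin V checks interference. Fixation, permeabilization and caspase-3 staining come afterward.
4. Within the dye-excluding gate, she should calculate R = (apoptotic signal − apoptotic background) / (live signal − live background) for each reagent.

An R far lower for 11G2 supports masking, whereas similar decreases support her legend.

To test whether ADAM10 is itself cleaved, she can add 10 µM marimastat from 40 minutes before induction onward and look for preserved staining. Imaging prelabeled ADAM10 tests internalization. CD43 release with and without GI254023X tests activity, although it cannot establish amount.

For now, her legend should say that 11G2 epitope accessibility decreased and that surface abundance is undetermined.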